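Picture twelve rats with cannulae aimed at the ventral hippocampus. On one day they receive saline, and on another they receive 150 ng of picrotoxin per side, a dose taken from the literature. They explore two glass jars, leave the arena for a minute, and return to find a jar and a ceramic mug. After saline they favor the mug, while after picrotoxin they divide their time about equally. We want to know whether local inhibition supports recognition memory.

The customary reading is forgetting, which takes the label "subconvulsive" on trust. Yet this dose, and even 100 ng, can produce seizure signs in most unstressed rats and shorten their inspection of the jars. So reopen the videos. Score wet dog shakes, twitching and convulsions, compare sample exploration between treatments, and ask whether lost preference follows either measure. Laboratories get differing results, which is why you check your own animals. If either problem appears, call the finding impaired novelty preference, state the confound, and pilot a lower dose.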